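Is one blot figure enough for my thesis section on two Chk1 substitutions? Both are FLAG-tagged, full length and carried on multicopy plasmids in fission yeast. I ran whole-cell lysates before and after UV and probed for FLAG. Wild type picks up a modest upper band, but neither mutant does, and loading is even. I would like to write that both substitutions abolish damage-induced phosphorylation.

You cannot say "abolish" yet. Less of the Chk1 pool shifts under multicopy expression, and your substitutions may leave a phosphorylated fraction too small to see. Your control proves only that the wild-type level is detectable.

Grow untreated and irradiated cultures of both mutants, wild type, S345A and empty vector, and lyse them cold with phosphatase and protease inhibitors. Rotate 10 mg of protein in 500 µL with mouse anti-FLAG for an hour at 4°C, using enough antibody to deplete Chk1. Add 50 µL of protein A beads for another hour, or protein G if your antibody requires it. Wash three times and boil for five minutes in 120 µL of 2× Laemmli buffer. Run two 55 µL portions on 8% gels, probing one for fission yeast phospho-S345 and the other with rabbit anti-FLAG.

Even a faint induced phospho-band is positive if it repeats. Without one, write "no detectable S345 phosphorylation," provided recovery is comparable to wild type, wild type responds and both negative controls are blank. Poor recovery leaves the question open.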